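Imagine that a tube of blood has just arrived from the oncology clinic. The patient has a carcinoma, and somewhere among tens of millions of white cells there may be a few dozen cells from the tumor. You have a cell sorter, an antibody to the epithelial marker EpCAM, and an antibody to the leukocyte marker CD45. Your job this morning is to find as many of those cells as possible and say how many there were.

Most of you would begin by throwing out everything with CD45. But a cell can wear a protein it never made. Tumor cells can collect CD45 from leukocyte vesicles in a matter of hours, so you might throw out a third of your targets. That share swings so widely that you must measure it, and you cannot correct for it afterward with a standard factor.

So identify white cells another way. Put CD3, CD14, CD16, CD19, CD20 and CD56 together in one color, and call that lineage. Skip anything the tumor makes, such as CD56 in a neuroendocrine cancer. CD45 gets a color to itself. Add EpCAM, viability and nuclear stains, and work today, because the CD45-positive fraction shrinks in culture.

Be generous with singlets and scatter, since these cells can be small. Keep the live, nucleated ones and divide them by lineage. On each side, take what is EpCAM-positive, judged against stained healthy blood and fluorescence-minus-one controls. Only now do you look at CD45, to split the lineage-negative cells into two piles. You keep both.

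What about the lineage-positive pile? Keep that too, separately, because some tumor cells wear CD3, CD14 or CD16. Other events there are impostors, so look under the microscope before deciding, and check your CD45-positive pile for doublets as well. Better still, profile copy number, which should be altered in tumor cells and flat in the patient's leukocytes. Sort plenty, since most may fail sequencing. The genomic evidence so far is thin, so your own check matters.

Your answer is the two lineage-negative piles plus the verified third pile, over the blood volume. Report each pile alongside its background in an equal volume of healthy blood. To test recovery, spike in cells that have turned CD45-positive, but stayed lineage-negative, after about 16 hours across a permeable insert from leukocytes.

Finally, remember that clusters and EpCAM-negative cells still escape you, and that the old prognostic cutoffs do not fit this new total.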